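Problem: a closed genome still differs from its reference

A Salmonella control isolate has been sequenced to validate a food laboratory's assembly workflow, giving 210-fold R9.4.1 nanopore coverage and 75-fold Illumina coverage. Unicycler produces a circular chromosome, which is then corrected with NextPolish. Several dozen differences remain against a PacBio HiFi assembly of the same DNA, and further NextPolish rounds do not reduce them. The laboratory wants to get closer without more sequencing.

**Likely cause:** The workflow lacks long-read polishing. The remaining errors probably lie where short reads cannot be placed confidently, such as repeats, so additional short-read rounds achieve little.

**Remedy:**

1. Go back to the Unicycler output. Switching to Flye is unnecessary, since both reach similar accuracy once fully polished.
2. Confirm that Illumina coverage is even. Errors introduced in the next step may persist wherever it is shallow.
3. Polish once with medaka, selecting the model for your basecaller. Four Racon rounds may precede it for a marginal gain, but none should follow it.
4. Keep going when the error count rises, even into the thousands. Medaka can fix previously unreachable sites while adding homopolymer indels that short reads easily correct. Discarding this intermediate throws away those repairs, and releasing it gives you a poor genome.
5. Apply four NextPolish rounds with the Illumina reads. Expect roughly a handful of errors to remain. Four POLCA rounds do about as well, and appending Polypolish after NextPolish is unlikely to help. Do not substitute Pilon or ntEdit, which can turn the gain into a loss.

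**Verification:** Mask the HiFi reference wherever depth is under 40, mapping quality is under 40, or a second allele reaches at least 40% of the first allele's abundance. Align the old and new final assemblies to it with MUMmer. Tally substitutions and indels separately, then scale each as follows:

Adjusted errors = counted errors × assembly length / aligned length

Differences of a few errors are within the reference's own uncertainty. For isolates lacking a reference, view disputed positions in both read sets.

**Limits:** If your downstream analysis ignores indels, expect less improvement and consider finishing with Polypolish or POLCA. Polisher rankings vary, so repeat the verification for other species, R10 reads or newer software.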